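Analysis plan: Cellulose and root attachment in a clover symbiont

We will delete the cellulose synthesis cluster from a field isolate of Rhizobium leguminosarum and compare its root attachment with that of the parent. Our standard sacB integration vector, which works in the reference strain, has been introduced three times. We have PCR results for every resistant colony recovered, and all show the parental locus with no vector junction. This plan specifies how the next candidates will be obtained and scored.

Move the deletion construct onto a plasmid that replicates in this isolate. Without a first crossover, further screening or harsher counterselection has nothing to recover, whereas a maintained donor has many generations in which to recombine.

We will use a borderless pVS1 backbone bearing sacB, eforRed, and its own resistance gene. The 1 kb arms will enclose spectinomycin resistance and sfGFP, bracketed by directly repeated FRT sites. Eight transformants will each grow overnight in drug-free broth to permit plasmid loss, then be plated on minimal agar with spectinomycin and 10% sucrose.

Resistance alone will not count as replacement, since free plasmid also confers it. Red colonies will be scored as retaining backbone. Colonies that remain green without red after restreaking will be accepted only if PCR from outside both arms agrees. Flp excision, loss of the Flp plasmid, and genome sequencing will precede attachment assays. One FRT scar will remain.

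Support for this design is limited to Agrobacterium, so we will first check replication, spectinomycin sensitivity, both colors, and parental growth on the sucrose medium.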